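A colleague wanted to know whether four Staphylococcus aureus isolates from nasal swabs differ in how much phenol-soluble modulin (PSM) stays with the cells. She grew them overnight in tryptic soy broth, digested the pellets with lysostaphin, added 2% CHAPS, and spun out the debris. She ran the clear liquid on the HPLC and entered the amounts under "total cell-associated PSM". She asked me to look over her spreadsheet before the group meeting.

These numbers come from whatever peptide stayed dissolved after the cells were broken and the debris was discarded. Although digestion releases more protein, it yields less PSM than washing intact cells with the same CHAPS. Released proteins or lipids may adsorb these amphipathic peptides and carry them into the pellet, but that explanation is untested.

I advised her to relabel the column "PSM recovered from cleared lysate" and repeat the extraction without lysostaphin. She should pellet 5 ml of each fresh overnight culture, vortex the intact cells for 10 minutes in 300 µl of 2% CHAPS or 6 M guanidine hydrochloride, and spin at about 20,000g for 5 minutes. That supernatant, prepared for HPLC and calibrated against N-formylated standards, gives extractable surface PSM. Subtracting it from her earlier values would not give the intracellular amount.

Her existing numbers cannot be rescued with a correction factor, because evidence for the loss is limited and its size may vary among isolates. She can measure it by splitting a pellet and extracting one half intact and the other after digestion.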